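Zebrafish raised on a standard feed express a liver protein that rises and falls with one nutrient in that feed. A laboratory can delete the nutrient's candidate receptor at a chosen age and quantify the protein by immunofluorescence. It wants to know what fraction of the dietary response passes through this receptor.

Write knockout signal above baseline as L + (1 − d)I, where L is expression left from before deletion, I is normal induction and d is dependence. Comparing with controls gives apparent dependence d − L/I. Because L can last weeks, routinely fed fish can look falsely receptor-independent.

Therefore, make L negligible. Withhold the nutrient from early life, confirm low staining, delete and verify, then refeed until controls recover. Subtracting each genotype's still-depleted baseline gives d = 1 − (knockout increase / control increase). This measures induction only, and the timing needs piloting in fish.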